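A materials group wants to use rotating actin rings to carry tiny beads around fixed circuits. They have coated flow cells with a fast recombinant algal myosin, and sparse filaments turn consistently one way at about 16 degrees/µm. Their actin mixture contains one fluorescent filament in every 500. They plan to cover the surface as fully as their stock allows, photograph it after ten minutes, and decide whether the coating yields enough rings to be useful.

That photograph could condemn a good coating, because it would probably show mostly parallel streams.

Consider what must happen before a ring appears. A filament turning κ degrees/µm completes a circle in 360/κ µm, giving a diameter of 115/κ, here about 7 µm. Collective rings will probably be larger. But filaments start out travelling along the perfusion axis and must peel away together. Some contact is needed to coordinate them, while heavy contact seems to keep steering them back into line. Ring yield therefore falls while the surface can still accept much more actin. Waiting recovers only part of the loss: at several times the appropriate density, expect scattered rings after half an hour or so.

Work instead where group motion is just emerging, near 15 filaments/µm². With this labelling, a 2,000 µm² field should contain 15 × 2,000/500 = 60 visible filaments. Attach them without ATP, flush away free actin, start the motors, and judge the coating after ten minutes. The target may shift between myosins, so dilute further if streams remain.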